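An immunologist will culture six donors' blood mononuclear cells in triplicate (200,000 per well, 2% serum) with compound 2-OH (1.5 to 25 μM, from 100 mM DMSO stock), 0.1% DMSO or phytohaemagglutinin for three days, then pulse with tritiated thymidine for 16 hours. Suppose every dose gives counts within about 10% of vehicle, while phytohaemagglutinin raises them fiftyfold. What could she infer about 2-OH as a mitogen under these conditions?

She could infer that 2-OH has no detectable mitogenic activity on these donors' blood mononuclear cells at 1.5 to 25 μM under the conditions tested.

Thymidine incorporation reports DNA synthesis, and a mitogen should raise it severalfold or more above that of resting cells. Counts within 10% of vehicle correspond to stimulation indices of about 0.9 to 1.1, which is ordinary scatter for this assay. The fiftyfold response to phytohaemagglutinin shows that the cells could proliferate in 2% serum and that the timing and labelling could detect it. Six donors tested in triplicate across a roughly seventeenfold dose range make this a sound negative result.

Could DMSO have hidden a response? It would have to suppress proliferation strongly in the compound wells or substantially inflate the vehicle baseline. Diluting a 100 mM stock to 25 μM gives only 0.025% DMSO, and the control contains 0.1%. Both are within the range lymphocytes tolerate well, with appreciable inhibition generally requiring something nearer 1%, and DMSO at these levels does not drive resting lymphocytes to divide. Even if the solvent was not equalized between wells, that small difference could not conceal a severalfold response.

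She can report that 2-OH alone did not stimulate proliferation at any tested dose in a three-day culture followed by a 16-hour pulse.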